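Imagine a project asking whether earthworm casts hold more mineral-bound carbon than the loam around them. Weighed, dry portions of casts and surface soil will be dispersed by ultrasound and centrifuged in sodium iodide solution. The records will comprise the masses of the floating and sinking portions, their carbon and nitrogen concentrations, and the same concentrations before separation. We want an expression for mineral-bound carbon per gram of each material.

Most people would first rinse the pellet clean. But its carbon then equals what sank minus what the water removed. In topsoils, three rinses remove roughly a tenth of all the organic carbon, ranging from practically none to a fifth, so the comparison inherits any difference in loss.

Consider an unrinsed pellet instead. If carbon-free salt multiplies its mass by k, its concentration is divided by k. Their product is unchanged, giving:

Pool = salty concentration × salty mass ÷ starting dry mass.

So assay the powder for carbon and nitrogen, confirm the analyser can take iodide, and dry, weigh and homogenise the drained pellet.

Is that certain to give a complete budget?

No. It avoids the washing loss, but carbon recovery still falls somewhat short. Nor does it fix nitrogen: nitrogen-free iodide recovers only about half to four-fifths from soil, for unknown reasons. Compare summed pools with unseparated material for each element separately.

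The loss in casts isn't established, so test rinsed against unrinsed replicates before adopting washing. Until then, analyse both materials unwashed.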